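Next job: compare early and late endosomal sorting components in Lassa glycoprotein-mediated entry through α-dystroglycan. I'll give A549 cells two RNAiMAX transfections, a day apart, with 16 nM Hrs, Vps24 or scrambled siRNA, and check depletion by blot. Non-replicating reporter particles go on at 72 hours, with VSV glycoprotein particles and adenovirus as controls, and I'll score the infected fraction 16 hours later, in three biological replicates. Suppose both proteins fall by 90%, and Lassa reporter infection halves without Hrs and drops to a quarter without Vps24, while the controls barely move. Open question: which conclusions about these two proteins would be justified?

I'm borrowing logic that works best for cargo whose receptor stays available while its sorting machinery is removed. Does that hold for α-dystroglycan after three days of knockdown? Reduced attachment would need to be roughly twofold to fourfold to explain these results. Dystroglycan is a fairly stable, matrix-anchored adhesion receptor, and losing these sorting proteins mainly impairs degradation of internalised cargo, so such a large surface loss seems unlikely. The control viruses use other receptors and can't exclude it, but surface staining with the glycan-specific antibody IIH6 would check it.

I also rely on the cells still endocytosing and expressing reporter normally. Nearly unchanged VSV glycoprotein and adenovirus infection argues well against general sickness or reporter failure.

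Finally, I can't assume that equal depletion means equal loss of function, because the remaining tenth of one protein may do more than that of the other.

I'd conclude that both Hrs, in early-acting ESCRT-0, and Vps24, in late-acting ESCRT-III, are needed for efficient Lassa glycoprotein-mediated entry, selectively relative to these controls, and most likely through endosomal sorting. Vps24 knockdown has the larger effect here, but that doesn't establish that Vps24 matters more, that Hrs is partly bypassed, or that either acts directly on the virus.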